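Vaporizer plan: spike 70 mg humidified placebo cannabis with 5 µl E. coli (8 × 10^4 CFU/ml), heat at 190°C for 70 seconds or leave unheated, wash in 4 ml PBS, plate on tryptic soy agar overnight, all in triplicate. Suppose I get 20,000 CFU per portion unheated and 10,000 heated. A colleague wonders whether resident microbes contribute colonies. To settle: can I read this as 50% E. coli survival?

No, these counts cannot be read as 50% E. coli survival. The spike is 0.005 ml × 8 × 10^4 CFU/ml, or just 400 CFU per portion. The unheated count is 50 times that, and even the heated count is 25 times the input. E. coli would need hours of good growth to make up the gap, which prompt washing and plating would not allow.

My colleague's concern therefore matters. Plant material is not sterile, and tryptic soy agar grows many of its residents. Unless the inoculum titre or dilution arithmetic is badly wrong, at least 98% of the unheated colonies come from something other than the spike. The halving mostly describes those organisms, and it would look much the same whether all the E. coli died or all survived.

I'll plate unspiked portions, heated and unheated, and recheck the inoculum titre. Then I'll repeat with roughly 10^6 CFU per portion, counting on an E. coli chromogenic agar, and calculate survival from heated versus unheated E. coli colonies only.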